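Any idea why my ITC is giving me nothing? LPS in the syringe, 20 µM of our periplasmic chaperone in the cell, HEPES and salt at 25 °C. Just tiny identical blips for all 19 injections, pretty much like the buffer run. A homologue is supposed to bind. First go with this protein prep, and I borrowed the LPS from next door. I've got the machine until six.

My best bet is too little accessible LPS, since it aggregates and its molarity is often a guess. Binding with almost no heat at 25 °C comes next, then inactive protein.

- Ask next door for the concentration and chemotype, and compare with the homologue study. Rough LPS (Ra or Re) is better defined than smooth, but its poor dispersal can hide binding. If yours is rough, try smooth too, since its O-antigen aids dispersal. It still aggregates and may not help in ITC.
- Prepare 0.3 to 0.5 mM in matched buffer without divalent cations, warm to about 55 °C, vortex and bath sonicate for 15 minutes.
- Rerun at 37 °C if the protein tolerates it, then at 15 °C if still flat.
- Meanwhile, spin the protein and recheck its A280.

If both runs fail, check the instrument with calcium into EDTA. Save protein for a pull-down and an endotoxin assay, because E. coli preps can arrive already loaded with LPS.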